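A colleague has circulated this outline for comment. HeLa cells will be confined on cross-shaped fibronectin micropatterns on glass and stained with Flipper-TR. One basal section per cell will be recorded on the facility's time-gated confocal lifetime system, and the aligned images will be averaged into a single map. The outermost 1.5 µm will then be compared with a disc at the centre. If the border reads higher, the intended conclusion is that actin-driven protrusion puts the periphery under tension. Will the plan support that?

It will not, because the border can read higher without any protrusion. Micropatterned HeLa on glass have a high-lifetime rim 1–2 µm wide that survives actin arrest, and the proposed band lies on top of it. The rim probably comes from upward-curving membrane within the optical section. Time-gated detection won't remove it, and averaging aligned cells will preserve it.

What does flatten when polymerization is blocked is the longer gradient over non-adhesive areas. Replace the two-region comparison with profiles running at least 10 µm inward, keeping those over the gaps between the arms separate. Fit slopes beyond the rim, taking its width from arrested cells or omitting the outer 2 µm.

For the arrested group, treat cells on identical patterns for 30 min with the combination of 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract their shape-matched mean map from the untreated one, and show the raw maps too, as some rim can remain. The word "tension" also requires a calibration.

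I recommend adding this group and claiming an actin-dependent lifetime gradient only if the longer slope disappears in it.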